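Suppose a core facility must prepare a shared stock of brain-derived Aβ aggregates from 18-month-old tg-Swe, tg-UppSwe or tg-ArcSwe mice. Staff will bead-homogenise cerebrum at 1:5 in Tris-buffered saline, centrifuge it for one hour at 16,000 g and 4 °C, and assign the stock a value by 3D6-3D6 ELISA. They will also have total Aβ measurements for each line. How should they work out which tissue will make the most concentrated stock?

Rank the tissues by ELISA signal in the 16,000 g supernatant itself. The reason follows from how a reading arises. Roughly,

signal ∝ total Aβ × share extracted as aggregates × share surviving the spin × assay response per unit of aggregate.

Total Aβ is a safe predictor only if the remaining factors, multiplied together, are similar between lines. Here they are not. Tg-UppSwe has much the lowest total, yet the highest signal at 16,000 g. Raising the spin to 100,000 g changes the third factor and puts it last.

To estimate that loss, mix and split supernatants from several brains per line. Ultracentrifuge one portion and hold the other cold in a matching tube. From dilution series corrected with wild-type blanks, calculate:

sedimenting share of signal = 1 − (respun signal ÷ held signal).

This ratio cannot distinguish fragments of diffuse plaques from large assemblies outside plaques, and both remain only possibilities. The held portions supply the ranking, with gaps inside animal scatter counted as ties. Provided users can accept the mutant peptide, start the stock with tg-UppSwe.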